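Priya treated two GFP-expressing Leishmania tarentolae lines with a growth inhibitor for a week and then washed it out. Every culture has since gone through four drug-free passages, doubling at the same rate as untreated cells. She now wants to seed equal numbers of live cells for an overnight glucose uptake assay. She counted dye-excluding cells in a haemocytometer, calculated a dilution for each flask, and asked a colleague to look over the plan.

Priya's plan is sound. Dye counts can mislead when a drug has left cells arrested, because such cells may keep their membranes and GFP while being unable to divide again. Had she been predicting recovery on the day of washout, she would have needed to follow independent cultures and score how many regrew.

Her cultures, however, have all been doubling normally through four passages without drug. They have already recovered, and any permanently arrested cells have been diluted to a negligible share. Dye exclusion now means what it means in any healthy, growing culture, so she needs neither a regrowth pilot nor extra flasks.

She should go ahead with duplicate counts of well-mixed samples. With a standard haemocytometer, viable cells per millilitre equal the mean number of unstained cells per large square, multiplied by the dilution factor and by 10,000. Dividing the number of cells wanted by that concentration gives the volume to seed. She should take both lines at the same growth phase and run the uptake assay as planned.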